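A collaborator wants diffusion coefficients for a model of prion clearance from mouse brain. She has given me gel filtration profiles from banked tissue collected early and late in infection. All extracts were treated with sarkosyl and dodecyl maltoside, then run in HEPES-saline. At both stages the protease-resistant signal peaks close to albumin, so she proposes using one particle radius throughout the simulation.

Normally I would read a radius off the column calibration and apply the Stokes–Einstein equation, but here that radius may belong to detergent. Prions seem to bind the resin until micelles from the sample carry them off, so very different particles can elute together. Light scattering may simply measure those same micelles.

Her model could therefore miss a real change. Small oligomers can dominate early infection, as they can after in vitro amplification, while late resistant particles mostly weigh hundreds to thousands of kilodaltons and would diffuse more slowly. Labs haven't reached agreement, so each stage needs its own check.

I'll run each load and peak on sucrose velocity gradients with monomer and size markers, matching sample density to the top layer and including a gradient with detergent. Signal remaining near the top supports small oligomers. Rapid sedimentation overrules the column value.

She will get sedimentation bounds labeled by source, stage and standards, with any shape assumption needed for a radius stated. Until then, the sizes and diffusion coefficients remain undetermined.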